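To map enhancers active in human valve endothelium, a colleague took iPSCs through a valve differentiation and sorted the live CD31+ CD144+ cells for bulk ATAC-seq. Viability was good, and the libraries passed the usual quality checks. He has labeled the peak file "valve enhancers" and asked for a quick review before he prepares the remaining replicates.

Some peaks may come from vascular cells, which pass this gate even after a valve protocol. Prepare the replicates from live CD144+ LEPR+ CLDN5− cells, and process CLDN5+ cells separately to identify vascular peaks. Avoid selecting on NPR3, as that keeps chamber endocardium and loses valve cells. Use antibodies that bind extracellularly, and prove the CLDN5 stain on unfixed vascular cells. Evidence for this sort is slim, so first check by qPCR that it enriches ADGRG6 and depletes A2M. Label the new peaks "endocardial-enriched", because chamber cells are retained too.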